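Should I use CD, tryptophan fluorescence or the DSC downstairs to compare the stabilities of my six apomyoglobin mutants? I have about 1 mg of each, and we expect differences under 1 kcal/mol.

I'd use urea titrations followed by CD at 222 nm. Apomyoglobin's folding intermediate can complicate fluorescence curves, while DSC would consume much of your protein and risks aggregation.

Use 2 µM protein in a stirred 1 cm cell, in 10 mM phosphate, pH 7, at 20 °C. Replace aliquots with the same concentration of protein in fresh, buffered 9 M urea, collecting about 25 equilibrated points. At roughly 0.2 mg per curve, you can afford triplicates.

Include wild type, check urea concentrations by refractive index, and, if the slopes agree, calculate ΔΔG as the shared m-value times the midpoint shift. That should resolve about 0.2 to 0.3 kcal/mol. For mutations in labile helices outside the AGH core, call ΔΔG apparent, since CD may count local stabilization as a global gain. Fluorescence is the fallback if material runs short, provided it tracks CD.

First check for residual heme near 409 nm, since it strongly stabilizes the protein.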